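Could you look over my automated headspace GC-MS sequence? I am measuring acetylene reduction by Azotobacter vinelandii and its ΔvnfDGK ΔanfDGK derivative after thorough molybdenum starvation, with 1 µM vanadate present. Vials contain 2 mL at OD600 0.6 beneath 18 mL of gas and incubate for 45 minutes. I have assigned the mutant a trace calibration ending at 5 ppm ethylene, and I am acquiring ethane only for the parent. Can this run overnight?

First give the mutant the same calibration and ethane acquisition as the parent. It can produce just as much ethylene, with the same ethane fraction of about 0.6%. Although its alternative nitrogenases are gone, it builds up NifDK, which may accept the vanadium cofactor that the cells can still make.

1. Estimate ppm as 25 × rate × OD600 × culture mL × minutes / headspace mL. Assuming 1.6 nmol/min/mL at OD600 1, you get 120 ppm ethylene, far above your top standard. Extend the curve to about 300 ppm.
2. Expect around 0.7 ppm ethane, and verify that you can detect 0.35 ppm. Separate the gases chromatographically, because their fragment ions overlap.
3. Use medium with acetylene for background, and add Mo-replete and ΔnifDK cultures for comparison.
4. Save cells for deletion PCR, Mo analysis by ICP-MS, and NifDK, VnfK and VnfG immunoblots. A mass spectrum identifies ethane but cannot identify the enzyme that made it.

This expectation has limited support, so inspect a few vials of each strain before leaving the sequence unattended.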